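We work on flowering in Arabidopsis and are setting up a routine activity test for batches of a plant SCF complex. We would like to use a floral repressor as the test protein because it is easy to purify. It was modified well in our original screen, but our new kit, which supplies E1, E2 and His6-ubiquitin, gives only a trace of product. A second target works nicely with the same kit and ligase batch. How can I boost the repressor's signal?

Most people would add more ligase or incubate longer. That may darken the bands without explaining why they were faint. Look up which ubiquitin your screen used, because the His6 form can handicap one target while another behaves normally.

Then split a mix lacking ubiquitin between the repressor and your second target. Give each protein untagged, His6- or Flag-ubiquitin at 75 µM, keeping the kit's E2 throughout, and include tubes without ligase. Collect a time course, blot for each target, and measure its unsaturated, unmodified band, U. Compare the initial ligase-dependent rise in 1 − U(t)/U(0).

If untagged ubiquitin rescues just the repressor, adopt it for your batch test. Rescue by Flag as well would implicate His6 specifically, although it would not clear Flag for other targets. Comparable gains for both proteins suggest that the kit's ubiquitin is generally poor. With no gain in either, turn to E2 choice, folding, binding and priming.

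The evidence for this effect is narrow and may not extend to your plant complex, which is why the direct comparison matters.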